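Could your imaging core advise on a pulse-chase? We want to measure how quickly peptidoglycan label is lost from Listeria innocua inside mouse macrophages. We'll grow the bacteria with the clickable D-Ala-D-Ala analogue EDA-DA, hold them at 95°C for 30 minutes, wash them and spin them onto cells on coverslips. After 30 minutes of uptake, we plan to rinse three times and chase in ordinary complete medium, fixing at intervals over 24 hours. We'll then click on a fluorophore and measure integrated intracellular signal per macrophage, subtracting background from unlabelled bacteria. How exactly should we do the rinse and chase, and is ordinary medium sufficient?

A simple rinse followed by complete medium would normally suffice for a chase with killed bacteria. It would fail if label kept entering the macrophages after the pulse, or disappeared for reasons unrelated to their digestion of the wall.

With live Listeria, extracellular growth and bacterial wall turnover would both be concerns. Thirty minutes at 95°C should kill the bacteria and inactivate their wall synthesis and remodelling enzymes, however. Gentamicin would have nothing to kill, and unlabelled D-Ala-D-Ala would have no incorporation to compete with. Macrophages do not make peptidoglycan, so they should not recycle released probe into new wall.

Chemical loss also seems unlikely. The alkyne tolerates this heating and ordinary culture conditions, and it is covalently held in the stem peptide. Because the fluorophore is added after fixation, phagosomal acidity cannot quench it during the chase. Serum enzymes could attack exposed walls, but have little access to those already internalised. Small digestion products will wash out during fixation and permeabilisation, which is consistent with measuring loss of wall-associated label.

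That leaves late uptake of bacteria still stuck to cells or glass. Spinning synchronises contact, 30 minutes allows most cell-bound bacteria to be engulfed, and rinsing removes the loose ones. The remainder cannot multiply, so it should mostly blur the earliest part of a 24 hour curve.

Ordinary complete medium is very likely sufficient, and the plan can go ahead as written. After uptake, aspirate and rinse three times with warm PBS containing calcium and magnesium, using about 1 mL per well in a 24 well plate. Add each rinse gently down the wall, swirl, and remove it without letting the coverslip dry. Fix the time zero coverslips immediately after the third rinse, give the rest fresh warm complete medium, and return them to the 37°C incubator until their fixation times.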